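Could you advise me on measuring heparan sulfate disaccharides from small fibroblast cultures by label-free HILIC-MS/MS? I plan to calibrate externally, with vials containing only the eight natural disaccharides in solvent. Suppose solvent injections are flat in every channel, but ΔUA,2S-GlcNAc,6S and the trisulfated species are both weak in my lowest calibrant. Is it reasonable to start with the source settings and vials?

With an analogue internal standard present, ΔUA,2S-GlcNAc,6S can become unmeasurable before the other disaccharides, probably because that standard adds background. Your vials contain no such standard, and your flat solvent injections argue against carry-over or contamination. The ordinary suspects are therefore the right ones.

Look for sulfate-loss ions and soften the source conditions if they are prominent. Check whether adducts are splitting the signal, and try low-binding vials to test for adsorption. Go ahead with your plan, tuning ionisation and reinjecting the lowest calibrant after each change.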